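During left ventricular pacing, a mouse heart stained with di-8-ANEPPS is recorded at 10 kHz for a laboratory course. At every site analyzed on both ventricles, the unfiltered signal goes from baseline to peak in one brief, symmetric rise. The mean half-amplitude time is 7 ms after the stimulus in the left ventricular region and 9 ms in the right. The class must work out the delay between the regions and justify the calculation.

Start with one wavefront crossing a recording site. Cells on the near side depolarize slightly before those on the far side, and their summed light gives a normalized signal F(t) = s(t − t₀). Here s rises from 0 to 1, and t₀ is the moment the front passes the center. For a symmetric rise, s(0) = 1/2, so solving F = 1/2 gives t = t₀.

This argument fails if a later, slower component supplies a fraction b of the amplitude. The first rise then reaches only 1 − b, and the halfway crossing moves later. That often happens over the thin mouse right ventricle, probably because the septum contributes light, and it calls for timing by the derivative peak.

In this heart, however, every upstroke is a single symmetric rise, although the dye and sampling rate could resolve two phases. Thus b is effectively zero, and the half-amplitude times are valid. Subtract them as usual: 9 − 7 = 2 ms. The right ventricular region activates 2 ms after the left.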